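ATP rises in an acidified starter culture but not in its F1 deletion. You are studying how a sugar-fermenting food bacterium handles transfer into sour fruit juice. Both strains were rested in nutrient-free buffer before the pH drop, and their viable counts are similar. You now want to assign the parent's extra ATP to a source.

The synthase may be responsible, but a viable mutant can also stay flat because substrate-level phosphorylation has failed. Species may differ, so check directly.

Include an FO deletion, which can retain both normal metabolism and some acid response. Pulse separate portions of every starved strain with 5 mM glucose, acid or a mock solution. Disqualify mutants whose glucose response falls well short of the parent's. Using mock-corrected ATP gains per biomass, subtract a qualifying mutant's acid gain from the parent's. Treat that as provisionally synthase-dependent and the remainder as unexplained. If none qualifies, assign no share.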